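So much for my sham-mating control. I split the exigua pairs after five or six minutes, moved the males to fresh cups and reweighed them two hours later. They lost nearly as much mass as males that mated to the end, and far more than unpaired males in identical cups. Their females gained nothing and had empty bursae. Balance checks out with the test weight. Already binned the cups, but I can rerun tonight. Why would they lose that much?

Most likely they finished their spermatophores without the females. Five minutes into copulation, an exigua male has already started producing one, and if you remove the female he carries on and completes it outside her. He therefore spends about what a fully mated male does while she gains nothing. That would explain both the loss and the empty bursae, but the spermatophores probably went out with the cups.

The other candidates are fluid voided in response to handling, then water loss from courtship and struggling. Your unpaired males don't control for either, although activity alone seems unlikely to match a spermatophore.

For tonight, I'd do this:

1. Set up five to ten males each as interrupted, fully mated, unpaired but identically handled, and courting but separated just before coupling. Give them no food or water between weighings.

2. Weigh before pairing, immediately after separation, and at 30 minutes and two hours. An immediate loss points to courtship or material dropped during separation, while a sudden later drop suggests he has shed the spermatophore.

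3. Hold males in cups lined with dark paper or foil, and check the liners and genitalia under a scope every 15 minutes or so. Look for a pale, rubbery spermatophore with a bulb and neck, as opposed to a liquid excretory spot. If it's still attached, let it finish forming and remove it before weighing him. Deposits dry quickly, so their weight will underestimate the loss.

4. Dissect a few from each group at two hours, plus some extra interrupted males straight after splitting. A tract that is loaded at separation and depleted later, like a mated male's, is good evidence even if you find no deposit.

If they are completing spermatophores, these males won't work as an unspent control, though their females may still be useful shams. You could try splitting within the first minute, but production may already be triggered by then, so the safer fallback is males that court without coupling. If handled males lose just as much, handle every group alike and more gently.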